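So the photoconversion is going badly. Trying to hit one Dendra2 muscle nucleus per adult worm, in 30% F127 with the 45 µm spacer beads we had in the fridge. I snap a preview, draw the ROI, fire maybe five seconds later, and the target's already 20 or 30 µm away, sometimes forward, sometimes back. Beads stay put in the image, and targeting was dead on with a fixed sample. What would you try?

I'd try 30 µm spacers. Your worms are probably sliding within the gel because a 45 µm gap barely grips them, and even 40 µm is usually too loose. Adults generally need flattening to about half their width for enough friction against the glass. Use little gel and sparse beads, press the coverslip down while everything is cold, then let it set at 22 to 25°C. Keep sessions to about ten minutes, and go up to 35 µm if animals rupture.

Before ordering, try that with your current beads, since excess gel can hold the coverslip above them, but expect some sliding to remain. Movement in F127 varies between labs, so check with either size that the worms look widened and a nucleus stays within its ROI for 30 seconds.

If they still slide and drugs are acceptable, soak them in 1 to 5 mM levamisole for ten minutes before mounting. Keep the 488 nm preview dim, too, because blue light provokes crawling.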